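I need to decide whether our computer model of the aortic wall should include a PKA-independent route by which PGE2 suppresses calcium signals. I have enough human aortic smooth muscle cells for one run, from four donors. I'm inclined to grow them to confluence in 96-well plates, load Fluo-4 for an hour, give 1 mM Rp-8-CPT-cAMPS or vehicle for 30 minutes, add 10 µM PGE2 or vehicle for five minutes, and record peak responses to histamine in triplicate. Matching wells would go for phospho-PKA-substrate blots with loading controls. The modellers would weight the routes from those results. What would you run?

The result most likely to mislead your modellers is suppression that survives the inhibitor. Rp-8-CPT-cAMPS competes with cAMP for PKA's regulatory subunits, and 10 µM PGE2 is probably far above what is needed to suppress the histamine response. The cells may make enough cAMP to outcompete the inhibitor, and a small fraction of active PKA may be sufficient for the full effect. Although 1 mM sounds overwhelming, only some enters in 30 minutes. An entirely PKA-dependent response could therefore look largely independent, and I think that is a substantial risk.

The blots only partly protect you. They report abundant substrates across the cell, so phosphorylation could fall markedly while the relevant targets near the calcium release machinery remain phosphorylated. Other worries are smaller: your inhibitor-only wells reveal direct effects on histamine responses, and comparisons within each donor handle differences in responsiveness.

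With less PGE2, the explanations separate better. If PKA carries the signal, the inhibitor should relieve suppression at submaximal concentrations and shift the curve rightwards, even if the maximum is unchanged. At 10 µM alone you would miss that shift, and the fraction blocked would mostly reflect the doses you chose.

I would replace the single PGE2 dose with vehicle and tenfold steps from 0.1 nM to 10 µM, with and without inhibitor. That takes 42 wells per donor in triplicate, with the matching blots confined to vehicle, 10 nM and 10 µM if cells are short. Have the modellers fit those curves with a PKA-only route that includes competitive inhibition, rather than converting residual suppression into a weight. A second route earns a provisional place only if submaximal suppression resists the inhibitor across donors while a detectable PGE2-induced rise in phosphorylation is abolished. If neither readout moves, the inhibition was inadequate and gives no reason to add one.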